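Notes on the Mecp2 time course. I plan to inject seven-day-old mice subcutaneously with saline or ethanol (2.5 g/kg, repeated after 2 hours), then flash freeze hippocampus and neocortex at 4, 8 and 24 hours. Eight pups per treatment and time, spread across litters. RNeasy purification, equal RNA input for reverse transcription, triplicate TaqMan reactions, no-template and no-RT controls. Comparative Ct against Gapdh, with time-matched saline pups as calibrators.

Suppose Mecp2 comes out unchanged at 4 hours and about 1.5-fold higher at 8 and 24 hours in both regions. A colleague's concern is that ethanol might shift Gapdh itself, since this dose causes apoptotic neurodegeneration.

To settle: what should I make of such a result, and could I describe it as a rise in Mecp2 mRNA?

Your colleague's concern can be given a size. To create a 1.5-fold rise with Mecp2 unchanged, Gapdh would have to fall by a third per unit of total RNA, coming up about 0.6 cycles later, in both regions at both 8 and 24 hours.

Apoptosis is unlikely to do that. This regimen kills many neurons compared with background, but they remain a small minority of the cells in whole hippocampus or neocortex. Dying cells also lose Mecp2 transcripts and ribosomal RNA along with Gapdh, so their loss largely cancels. Even if a tenth of the Gapdh signal vanished with no loss of Mecp2, you would see only about 1.1-fold. Ethanol could separately regulate Gapdh in surviving cells, but a sustained, tissue-wide fall of a third is the less likely explanation.

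Your design already lets you check this. Because RNA input is equal, you can compare raw Ct values between ethanol and time-matched saline pups. A real rise will show Mecp2 about 0.6 cycles earlier with Gapdh level, whereas a reference artefact will show Gapdh later with Mecp2 level. With a rough scatter of 0.2 to 0.3 cycles between pups, eight per group should distinguish these. You would need additional reference genes only if Gapdh did move.

I would take the result as a modest, real increase, not yet evident at 4 hours and present at 8 and 24. You can describe it as an approximately 1.5-fold rise in Mecp2 mRNA, normalised to Gapdh and relative to time-matched saline controls, and report the raw Gapdh Ct values alongside to answer your colleague. The claim concerns transcript abundance in the tissue, leaving transcription rate and MeCP2 protein as separate questions.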